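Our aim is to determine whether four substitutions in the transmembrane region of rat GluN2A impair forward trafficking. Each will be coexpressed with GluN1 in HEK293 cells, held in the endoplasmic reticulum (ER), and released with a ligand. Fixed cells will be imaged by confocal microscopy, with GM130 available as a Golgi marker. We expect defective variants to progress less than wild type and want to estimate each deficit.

The primary outcome will be surface staining 60 minutes after release. In these cells, GluN1/GluN2A is delivered within about an hour without detectable Golgi enrichment, so GM130 colocalization could classify normal receptors as retained.

**Constructs.** GluN1-1a, which cannot exit the ER alone, will carry extracellular mNeonGreen and the ARIAD retention module. It will be cotransfected with untagged GluN2A at 1:2, about 24 hours before release.

**Wild-type check.** Findings on Golgi accumulation are mixed across laboratories, so we will first measure wild-type surface staining and Golgi enrichment at 0, 15, 30 and 60 minutes. Enrichment is mean receptor intensity within the GM130 mask divided by the mean outside it. GluN1/GluN3A, which becomes enriched by about 30 minutes, will be the positive control. A flat control or absent surface delivery will prompt troubleshooting of release and staining. Colocalization will be used only if enrichment rises for GluN1/GluN2A itself.

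**Release and staining.** Cells will receive 1 µM ligand for 60 minutes and be fixed in 4% paraformaldehyde for seven minutes. They will be labeled, without permeabilization, with anti-mNeonGreen and a spectrally distinct secondary antibody, then fixed again.

**Negative controls.** Every variant will have a no-ligand condition, and tagged GluN1-1a alone will be tested with ligand. Both should give essentially no surface signal.

**Quantification.** We will aim for at least 50 cells per condition across independent transfections. Each cell's background-subtracted surface signal will be divided by its native mNeonGreen fluorescence and normalized to released wild type. Log-transformed values will be modeled with variant and ligand as factors.

**Interpretation.** Losing around a third of the signal will indicate a moderate defect, and keeping around a tenth or less a severe one. An antibody-uptake assay will be added wherever internalization could account for a difference. Each variant's deficit will be reported as its reduction in net surface delivery at 60 minutes.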